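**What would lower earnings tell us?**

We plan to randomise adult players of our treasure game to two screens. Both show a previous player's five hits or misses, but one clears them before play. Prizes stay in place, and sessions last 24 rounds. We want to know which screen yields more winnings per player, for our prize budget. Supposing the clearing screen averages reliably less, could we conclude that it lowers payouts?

**Best answer**

Yes. Your mean may blend different kinds of behaviour, and such blends can misdescribe what individuals do. In mice making left-right choices, spells of inattention can make animals seem to repeat mistakes that they tend to correct when attentive.

Something comparable may well happen here. Hiding a demonstration prompts a minority of adults to copy even its failures, which inflates apparent forgetting. But that damages a conclusion only if it explains the gap or describes a typical player. Yours concerns total money paid, and a prize missed through copying saves exactly as much as one missed through forgetting.

Keep every player in, compare mean winnings, and report the difference with its confidence interval. Multiply by your expected number of players for the budget.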